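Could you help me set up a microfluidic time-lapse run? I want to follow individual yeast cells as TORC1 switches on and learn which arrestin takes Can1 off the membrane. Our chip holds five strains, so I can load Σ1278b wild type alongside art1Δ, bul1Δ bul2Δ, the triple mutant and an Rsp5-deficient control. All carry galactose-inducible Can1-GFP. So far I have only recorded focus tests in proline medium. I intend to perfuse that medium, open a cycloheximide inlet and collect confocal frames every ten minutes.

Change the feed to ammonium before you run this. With proline as the nitrogen source, cycloheximide sends Can1 inside even in the triple mutant, so your movies would seem to exclude all three adaptors. Following single cells cannot correct that. Ammonium still leaves room for the drug to stimulate TORC1.

1. Use minimal medium at pH 6.1 containing 10 mM ammonium sulfate for both precultures and perfusion, with no other nitrogen source.

2. Keep arginine, lysine and histidine out of the test reservoirs, and repair auxotrophies genetically. Transported arginine uncovers the site Art1 recognises, and the weaker substrates might too.

3. After galactose induction, perfuse medium containing 3% glucose for one hour to let Can1-GFP finish reaching the membrane.

4. Switch all five strains to the same medium plus 50 µg/mL cycloheximide for three hours. Record a drug-free run with identical illumination.

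5. In each frame, fit one ellipse enclosing the cell's membrane and a concentric one excluding it. Plot mean membrane intensity divided by mean internal intensity. Relative to the drug-free run, expect declining traces for wild type and art1Δ, and little change without Bul1/2 or normal Rsp5.

6. In parallel flasks, sample at 30 minutes and immunoblot for faint, slower Can1 bands, the ubiquitin conjugates that should require Bul1/2. Check that Npr1 shifts and that rapamycin prevents this.

7. Perfuse 5 mM arginine in a separate run to show that Art1 works.

If you have to load cells in proline, put ammonium in the stimulus inlet and use ypt6Δ derivatives to stop Can1 cycling back. Deleting YPT6 will not rescue the proline and cycloheximide design.

That design's failure has no known mechanism and rests on few data, but one extra run would let you check it. Also, cycloheximide may slow recycling on ammonium, so arrival in the vacuole is not a pure TORC1 readout.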